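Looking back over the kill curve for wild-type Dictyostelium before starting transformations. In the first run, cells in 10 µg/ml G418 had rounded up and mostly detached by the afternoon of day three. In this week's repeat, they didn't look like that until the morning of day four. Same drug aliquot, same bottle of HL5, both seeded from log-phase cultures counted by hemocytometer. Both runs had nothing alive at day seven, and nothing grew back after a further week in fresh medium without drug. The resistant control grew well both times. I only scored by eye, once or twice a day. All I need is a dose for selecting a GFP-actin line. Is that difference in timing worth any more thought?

No, that difference is well within normal variation. With scoring by eye once or twice a day, the afternoon of day three and the morning of day four may be just one observation apart. What matters is that both runs killed everything by day seven, nothing regrew, and the resistant control was healthy. Use 10 µg/ml.

After electroporation, let the cells recover in HL5 for about 24 hours before adding G418. Change the medium every two to three days, pipetting gently to remove dead cells without dislodging survivors, and carry a no-DNA dish alongside. Colonies usually appear within one to two weeks, by which time that control should be clear.

Pick several with moderate fluorescence and normal growth and movement, since high GFP-actin levels can disturb the cytoskeleton, and freeze stocks early.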